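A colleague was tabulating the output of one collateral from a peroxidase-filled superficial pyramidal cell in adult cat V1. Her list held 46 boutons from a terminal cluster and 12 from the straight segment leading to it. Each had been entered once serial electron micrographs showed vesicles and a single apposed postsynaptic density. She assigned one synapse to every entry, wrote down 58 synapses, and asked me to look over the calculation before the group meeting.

The thing to establish was what qualified a bouton for her list. One synapse per entry goes wrong when the entries are swellings seen only by light microscopy. In this cell type, nearly half of those on the straight segments between clusters contain mitochondria but no vesicles and make no synapse. With that kind of count, I would separate the compartments and multiply by about 0.55 for straight segments and about 1 for clusters.

Her entries, however, were admitted on the evidence of vesicles and a postsynaptic density. Any swelling containing only mitochondria had been left out before she began adding. Each listed bouton also faced a single density, so there were no multiple contacts to allow for.

Her calculation is right as it stands: 46 cluster synapses plus 12 on the straight segment make 58. Scaling the 12 by 0.55 would throw away synapses she had actually seen. I told her to present the table unchanged, with her inclusion criterion stated in the caption.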